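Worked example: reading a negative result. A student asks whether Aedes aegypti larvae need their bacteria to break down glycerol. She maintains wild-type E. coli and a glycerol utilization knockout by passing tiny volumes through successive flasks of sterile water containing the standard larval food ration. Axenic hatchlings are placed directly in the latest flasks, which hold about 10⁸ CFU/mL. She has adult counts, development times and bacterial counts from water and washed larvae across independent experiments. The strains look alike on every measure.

A normal outcome at this density deserves suspicion when the cells were grown in rich broth and added in bulk. Larvae digest bacteria, and nutrients brought in from the broth can probably stand in for a missing pathway. Such an experiment should be restarted near 10³ CFU/mL, so that the population grows on the larval diet.

Here, however, the population has already grown on that diet, in the very flask where the larvae live. There is no broth-grown biomass to supplement the ration, and the ordinary comparison is appropriate.

Fit a binomial mixed model to adulthood, with strain as a fixed effect and experiment and flask as random effects. Report the strain difference with its confidence interval, together with development times and both sets of bacterial counts. If the interval excludes a loss large enough to matter, the student can conclude that the deleted function is not needed to support development on this food. She has no reason to repeat the work merely because the flasks were densely populated.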